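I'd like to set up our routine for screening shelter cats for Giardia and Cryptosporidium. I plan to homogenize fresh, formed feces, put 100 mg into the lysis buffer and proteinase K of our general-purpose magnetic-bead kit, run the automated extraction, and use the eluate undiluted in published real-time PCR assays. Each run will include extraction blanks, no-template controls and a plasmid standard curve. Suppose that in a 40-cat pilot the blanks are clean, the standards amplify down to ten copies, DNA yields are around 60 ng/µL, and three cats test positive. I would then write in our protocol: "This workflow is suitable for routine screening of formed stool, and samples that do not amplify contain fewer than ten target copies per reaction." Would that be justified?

Let's see what each pilot result would tell us. Clean blanks argue against contamination, so the three positives are probably real. The standards show that the assays detect ten copies of clean plasmid. But that plasmid never sits in feces or goes through extraction, and your sentence is about the 37 cats that didn't amplify.

Could the eluate inhibit the reaction? Feces contain bile salts and complex polysaccharides, a general-purpose kit may carry some through, and you're using it undiluted. None of your controls contains fecal material, so a sample could hold well over ten copies and stay flat unnoticed. Three positives only show that those three amplified, perhaps despite inhibition.

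Then there's whether the parasite DNA gets out at all. Formed stool carries mainly Giardia cysts and Cryptosporidium oocysts, whose tough walls can resist lysis buffer and proteinase K. Homogenizing spreads them around but won't reliably crack them. Does 60 ng/µL reassure us? That will be mostly bacterial and host DNA, and we'd get it even if every oocyst stayed intact. Heavy shedders could still test positive while lighter ones were missed.

So there are two separate gaps. Inhibition undermines the ten-copy claim, while poor lysis could leave that claim literally true and the screen still unsuitable. An amplification control alone would miss the second problem.

I wouldn't write that sentence on this pilot. First, spike negative formed stool with known numbers of intact cysts and oocysts, down to low levels, and compare your extraction with and without bead beating, keeping that step if it improves recovery. Second, add an internal amplification control to every sample, diluting or repurifying those that show a delay. Then report negatives as "not detected", with the detection limit you measured in organisms per gram.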